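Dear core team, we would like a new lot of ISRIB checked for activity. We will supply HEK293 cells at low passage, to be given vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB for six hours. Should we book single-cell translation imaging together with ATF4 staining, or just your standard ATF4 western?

The western would judge a compound by one downstream marker, which is risky in cells where that marker can stay high while the compound acts on other outputs. Rat cortical neurons can behave that way, keeping their ATF4 while ISRIB partly restores translation. That finding is unexplained and varies among labs, so it needs checking by anyone working in neurons.

Your cells are HEK293, however, where this very treatment blocks ATF4 induction. The band therefore answers your question, and imaging would only add cost. Book the standard western with your three conditions. We will pass the lot if thapsigargin induces ATF4 and ISRIB brings it back towards the vehicle level.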